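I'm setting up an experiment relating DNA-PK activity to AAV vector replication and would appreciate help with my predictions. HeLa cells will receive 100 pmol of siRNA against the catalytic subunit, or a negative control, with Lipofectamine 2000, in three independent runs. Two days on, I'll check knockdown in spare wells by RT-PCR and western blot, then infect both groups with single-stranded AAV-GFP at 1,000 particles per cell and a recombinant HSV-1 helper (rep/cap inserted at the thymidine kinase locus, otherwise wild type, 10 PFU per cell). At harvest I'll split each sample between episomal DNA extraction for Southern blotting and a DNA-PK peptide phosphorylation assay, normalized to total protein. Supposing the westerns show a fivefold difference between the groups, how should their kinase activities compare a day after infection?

Expect low kinase activity in both groups, probably with a much smaller measurable gap than the fivefold difference on your westerns.

The reason is the helper. An otherwise wild-type HSV-1 expresses ICP0, a ubiquitin ligase that sends the DNA-PK catalytic subunit for proteasomal degradation. At 10 PFU per cell, virtually every cell is infected, and a day is ample time for the control cells to lose much of their enzyme. Your westerns describe the cells before this happens. The knockdown group may retain less, but both readings will move towards assay background, and normalizing to total protein won't restore the contrast.

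Similar Southern signals would therefore not show that DNA-PK is irrelevant to AAV replication, and any difference could reflect the first hours of infection.

Measure catalytic subunit protein and activity at infection and at about 4, 8 and 24 hours, alongside mock-infected wells. To maintain the contrast, consider supplying rep/cap and adenoviral helper genes by plasmid, checking activity there too because E4 proteins also interact with DNA-PK.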